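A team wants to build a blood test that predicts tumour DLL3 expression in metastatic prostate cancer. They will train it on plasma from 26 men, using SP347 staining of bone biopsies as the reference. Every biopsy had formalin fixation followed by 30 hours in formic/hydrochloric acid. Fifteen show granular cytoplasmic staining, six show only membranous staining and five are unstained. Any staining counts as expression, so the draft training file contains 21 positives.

**Question 1. How many positive labels are ready for training?**

Fifteen are ready. Genuine DLL3 staining is typically granular and cytoplasmic. Prolonged strong acid can give negative cells membranous staining, even after fixation, so label the six "indeterminate, possible decalcification artefact", however many cells stain. Including them could teach the blood test to recognise men whose tumours lack DLL3 as positive.

**Question 2. Can those six join the negative class?**

They cannot, because the same treatment weakens real expression and may have erased a cytoplasmic signal. That loss also makes the five unstained biopsies uncertain negatives. No correction factor exists, and the evidence, which is limited to a few cell lines, gives no error rate for tissue.

**Question 3. How can the team obtain dependable labels?**

They should stain tumour that was never decalcified, or was decalcified by a validated gentle process, preferably from the same lesion. Recutting the original blocks repeats the problem. To check their own processing, they should compare replicate negative, low and higher expressers given the 30-hour treatment with formalin-only counterparts, watching especially for newly stained membranes in the negatives.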